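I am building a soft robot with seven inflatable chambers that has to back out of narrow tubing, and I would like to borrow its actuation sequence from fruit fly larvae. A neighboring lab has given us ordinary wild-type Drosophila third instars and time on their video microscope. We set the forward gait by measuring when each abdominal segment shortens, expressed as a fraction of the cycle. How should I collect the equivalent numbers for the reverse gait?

The usual approach is to film until a larva reverses, perhaps prodding its head, but this gives too few consecutive cycles. Spontaneous retreats rarely exceed two waves, and a prod is over at once. Gluing on an irritant is unreliable because the cuticle is moist.

What you need is a single filament of dental floss, knotted around the thorax and left in place. The continuing squeeze produces bouts of 3–10 backward waves with your hands out of the picture.

Pull one filament from multistrand floss and prepare an open overhand knot. Rinse and blot a larva, then work the loop over its head under the microscope, seating it in front of the first abdominal denticle band. Close it until the body is dented but uncut, and snip off the tails. There is no documented best tension, so expect some practice. Snug it up if it slides or no reversals come, and use a new larva with a slacker knot if the waves cease.

Set the animal in a dish with a thin coat of 0.8% agarose and turn the dish over to see its underside. Give it 30 seconds, then take 1–2 minutes of video at 30 frames per second. Backward waves are often lopsided, so accept only straight sequences of three or more.

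Measure segments A1–A7 from band to band. Find A7's dominant frequency f, calculate each segment's multitaper coherence with A7 there, and confirm that it is significant. Then use delay = unwrapped phase in degrees/(360f), and fit a line to delay against segment number. Multiply the absolute slope by f to get your chamber offset, which should be roughly a tenth of a cycle.

That offset is worth borrowing, since the abdominal phasing is not detectably different from what the isolated nervous system generates. Describe it as constriction-induced, ignore thoracic motion, and do not assume that the period, 1/f, is the natural reversing pace.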